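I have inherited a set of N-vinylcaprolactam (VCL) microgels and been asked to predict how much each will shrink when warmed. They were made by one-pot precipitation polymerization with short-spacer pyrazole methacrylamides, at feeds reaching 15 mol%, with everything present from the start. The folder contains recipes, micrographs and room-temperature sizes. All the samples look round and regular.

My prediction depends on how much VCL is actually inside, and nothing in this folder tells me. It is tempting to picture the quick comonomer forming a core and VCL wrapping it later. But these monomers can shut VCL out while still making handsome spheres. I should allow for roughly double the intended comonomer at lower feeds, and nearly pure, unresponsive comonomer at the top. Excessive chain hydrophobicity might explain this, though that is unproven.

So I need quantitative proton NMR first, using m grams of dialyzed, dried solid in deuterated chloroform with benzyl benzoate. I'll pick an unobstructed pyrazole peak above 6 ppm. Comonomer moles, n, equal moles of standard times the pyrazole-to-standard ratio of integrals per proton. With comonomer molar mass M and crosslinker neglected, VCL moles are v = (m − nM)/139.2, making the comonomer fraction n/(n + v).

Then I'll compare diameters at 20 and 50 °C. Wherever both shrinkage and poly(VCL) peaks are missing, I'll recommend a long-spacer methacrylate, or, as a partial remedy, adding comonomer about three minutes after initiation.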